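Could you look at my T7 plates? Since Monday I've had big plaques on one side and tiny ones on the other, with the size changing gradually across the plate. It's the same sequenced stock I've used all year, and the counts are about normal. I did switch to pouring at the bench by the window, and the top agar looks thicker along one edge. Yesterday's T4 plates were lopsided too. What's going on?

Your new bench is almost certainly not level, so the top agar is setting as a wedge. That changes the number of cells per unit area and how the lawn grows, giving a smooth gradient in plaque size. With normal counts and T4 doing the same thing, I wouldn't suspect your stock.

Put a spirit level on the bench in both directions, or look at a shallow layer of water in an empty dish. Then go back to your old spot, or pour on a glass sheet shimmed level. Check the bottom agar too by holding an unused plate at eye height. If that batch was poured by the window, it may be wedged as well, and you'll need fresh plates because even a level bench won't give an even overlay on a sloping base.

The next possibility is that cold from the window is setting the overlay before it spreads, though that usually leaves ripples or lumps. Warm the plates to 37 °C, hold the top agar at about 50 °C, and spread 3 to 4 mL per 90 mm plate straight away. Leave them unstacked for 15 minutes before moving them. Less likely, sun or a draught is drying one side and shrinking the plaques there, so keep the lids on and the plates shaded.

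To confirm it, plate the same dilution on good, flat bottom agar, with two plates at the old spot and two by the window. Mark the edge facing the window, and turn one window plate 180 degrees immediately after spreading. If the thick edge and plaque gradient follow the room rather than the mark, it's the bench. T7 should tell you in three to four hours at 37 °C. If all four are lopsided, check the incubator shelf and let the overlays set longer.

This week's titres should be usable wherever the plaques stayed separate, but repeat any plaque size measurements.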